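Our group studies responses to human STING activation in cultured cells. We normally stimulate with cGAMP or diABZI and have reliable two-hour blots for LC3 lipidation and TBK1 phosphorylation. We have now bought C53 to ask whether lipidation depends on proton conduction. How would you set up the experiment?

Begin with agonist alone. Image cells every 30 minutes to find when the proportion of STING overlapping Golgin97 is greatest and LC3 puncta have yet to appear. Apply C53 at that point and keep it present through your usual harvest. Confirm by confocal imaging that STING still moves into and beyond the Golgi.

Dosing both compounds at once can confine STING to pre-Golgi puncta, removing lipidation through misplacement alone. Those puncta still trigger TBK1 phosphorylation, so that band offers no reassurance. Laboratories disagree about this effect, so test it on a co-treated coverslip.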